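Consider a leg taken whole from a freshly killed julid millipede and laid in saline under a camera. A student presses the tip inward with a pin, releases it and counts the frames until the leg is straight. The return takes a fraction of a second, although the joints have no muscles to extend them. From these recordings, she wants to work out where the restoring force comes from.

Restoring torque is elastic torque plus pressure torque. Bending squeezes the space inside a joint, so pressure rises unless hemolymph escapes. A narrow coxa, the basal segment, can hinder escape even after detachment. Her recordings may therefore contain both terms.

To eliminate the pressure term, she must open the leg. She should remove the coxa and retest, then isolate one joint between two open half-segments. Marked slowing followed by no extension suggests hydraulics, whereas continued fast extension supports elasticity. This inference is qualitative and cutting causes damage, so confirmation needs torque measurements at controlled pressures.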